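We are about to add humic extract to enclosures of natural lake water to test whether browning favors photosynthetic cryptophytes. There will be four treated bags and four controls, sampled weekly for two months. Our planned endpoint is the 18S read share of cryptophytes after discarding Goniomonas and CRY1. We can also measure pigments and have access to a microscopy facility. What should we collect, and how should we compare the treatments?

Make the biovolume of chloroplast-bearing cryptophytes your primary endpoint. Reads bearing photosynthetic genus names seem to include plentiful cells without plastids, which your two exclusions would leave in. If browning feeds bacteria and their grazers, you could mistake that response for algal success.

1. With every DNA sample, keep one aliquot in Lugol's solution. Fix a second with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.
2. Count and size plastidic cryptophytes in settled aliquots. Multiply each taxon's concentration by its mean cell volume and add the products.
3. Use the filters for CARD-FISH with CryptoB and a separate CRY1 probe. After DAPI staining, sort labeled cells by chloroplast autofluorescence. Include specificity controls and a pigmented culture to show that fluorescence survives processing.
4. Compare biovolume trajectories between treatments, with the bag as the replicate. Present aplastidic cells, pigments and reads alongside.

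How widely these hidden heterotrophs occur is still uncertain. Your aplastidic counts beyond CRY1 will indicate whether they matter in your bags.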